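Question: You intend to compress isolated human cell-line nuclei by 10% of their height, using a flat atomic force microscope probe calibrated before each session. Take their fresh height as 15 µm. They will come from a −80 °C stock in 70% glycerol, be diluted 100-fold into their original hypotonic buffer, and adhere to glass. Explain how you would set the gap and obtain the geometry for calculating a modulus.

Model answer: An uncertain spring constant is the familiar worry, but calibration at every session deals with that. Less obviously, the only dimension supplied predates the sample's preservation. Undoing a preservation step does not guarantee undoing its effects, and settings based on the earlier state inherit any lasting change.

For reasons not understood, nuclei stored like these can stay about a third lower and a quarter narrower after dilution. They might therefore stand only 10 µm high. A 13.5 µm gap, calculated from fresh height, would miss most of them, and the negligible force could be mistaken for extreme softness.

I would take all geometry from the thawed nucleus under the probe. Its height h is the difference between contact positions on the nucleus and the neighbouring glass, and the target gap is 0.9h. Its width is the mean of its long and short optical axes, with R half of that. I would enter the contact radius, √(R(2R − h)), into a two-plate model that includes adhesion, and compare absolute moduli only at matched storage history, indentation and frequency.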